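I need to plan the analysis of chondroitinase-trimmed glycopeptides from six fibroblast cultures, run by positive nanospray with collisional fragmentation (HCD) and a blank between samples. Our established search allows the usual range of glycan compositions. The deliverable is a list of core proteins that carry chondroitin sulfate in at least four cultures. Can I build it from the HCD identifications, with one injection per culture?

Carryover could fake agreement between cultures, but the intervening blanks will expose any.

I notice that I would be relying on spectra recorded after a step that knocks off fragile groups, and anything counted after such a step tends to come out low. HCD does this to sulfate, which is why totals are taken from the intact precursor, where loss in gentle positive nanospray appears limited.

That matters only if the sulfate number enters the answer. Mine is a list of proteins, and shedding sulfate changes neither a peptide's sequence nor the evidence that it bore a chondroitin chain. I will keep one injection per culture and use the HCD identifications as usual, requiring three b/y ions, the bare peptide or linker ladder, and the disaccharide ion at m/z 362.11. Proteins that pass in four cultures go on the list.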